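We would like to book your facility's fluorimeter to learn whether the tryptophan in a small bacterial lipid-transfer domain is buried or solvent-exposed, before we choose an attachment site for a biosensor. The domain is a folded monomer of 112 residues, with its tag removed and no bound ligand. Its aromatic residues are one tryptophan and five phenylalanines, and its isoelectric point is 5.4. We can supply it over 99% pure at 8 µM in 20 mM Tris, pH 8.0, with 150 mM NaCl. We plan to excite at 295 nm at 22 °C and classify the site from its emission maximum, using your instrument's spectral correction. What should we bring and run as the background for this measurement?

At 295 nm, your excitation light will be absorbed almost entirely by the single tryptophan. Phenylalanine barely absorbs there, and you have no tyrosine. At 8 µM, the absorbance should be only about 0.01 to 0.02 across a centimetre, so inner filtering won't meaningfully affect the spectrum.

Some light will scatter instead. Direct scatter stays around 295 nm and is avoided by starting the scan at 310 nm. Water's Raman band, however, falls near 328 nm, just where a buried tryptophan emits, and could pull an uncorrected maximum towards that value. It will be essentially identical in buffer and in such a weakly absorbing sample, so subtraction should remove it.

Tris and salt don't fluoresce appreciably, and any trace impurities will subtract too if the buffer comes from the same batch. The protein should stay dissolved, being a folded monomer well above its isoelectric point, and a little loss to the cuvette walls would lower intensity without moving the peak. With no tag, no ligand and such high purity, there is no other component that needs its own blank.

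The emitted light then passes through optics whose sensitivity varies with wavelength, which our spectral correction handles. A maximum near 330 nm or below would suggest burial, one near 350 nm exposure, and anything between them partial exposure.

Please bring your protein and about 10 mL of the actual buffer used for its final dialysis or gel filtration, and run that buffer as the background. We'll scan it first and then the sample, in the same quartz cuvette at 22 °C, from 310 to 450 nm with identical slits and gain. We'll subtract the blank, apply the correction and read the maximum. The only check I'd add is that no narrow bump or dip remains near 328 nm after subtraction. I'm very confident that matched buffer is all the background you need.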